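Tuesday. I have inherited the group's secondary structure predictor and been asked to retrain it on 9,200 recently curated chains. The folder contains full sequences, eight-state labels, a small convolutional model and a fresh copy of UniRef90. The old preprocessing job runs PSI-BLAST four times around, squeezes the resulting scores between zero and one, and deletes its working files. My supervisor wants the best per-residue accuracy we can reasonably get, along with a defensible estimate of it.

What do I need from a profile? It should tell me which substitutions each position tolerates in this protein's local structure. By round 4, the alignment may contain relatives so remote that their local structure has changed. I would be paying for extra searches that probably weaken the signal, perhaps by around two accuracy points. Meanwhile, the job never keeps the first profile, which is the one I most want.

So my main change is to put rounds 1 and 2 side by side.

I'll search full sequences with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` and write the matrices through `-out_ascii_pssm`. I need that last-round option, or the saved profile will trail the search by a round. I'll start inclusion at E = 0.001, purely by convention, and permit thousands of hits so that near copies don't crowd out useful variation.

Before submitting everything, I'll open the output for a few chains and confirm that both matrices exist. Early convergence needs a fallback, so I'll copy the first matrix into the second slot.

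The parser must read the log-odds, because the neighboring percentages make noticeably poorer inputs. Two blocks of 20 give me 40 profile values per residue, plus the one-hot identity. Do I keep the squeezing? A sigmoid maps both 5 and 9 above 0.99, hiding a real difference. I'll default to raw scores, although that benefit is smaller and less certain.

Not every lab finds that early rounds win, so I have to check this with our model. On validation data I'll compare each round separately, the stack, and the stack with a sigmoid, keeping the old recipe as a baseline. Each gets several seeds, and I'll bootstrap the differences by chain. If sparse hit lists are common, I'll try adding round 3 on a subset.

Finally, repeated tuning will make validation accuracy optimistic. Today I'll set aside test chains below 25% identity to all training and validation chains, and I'll score them just once.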